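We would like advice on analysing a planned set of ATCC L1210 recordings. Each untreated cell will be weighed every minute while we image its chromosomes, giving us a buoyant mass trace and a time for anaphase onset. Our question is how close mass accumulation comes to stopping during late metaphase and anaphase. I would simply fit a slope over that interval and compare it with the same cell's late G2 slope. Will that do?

A buoyant mass trace records net material gained, whether or not the cell synthesised it. That matters around prophase in this stock, when swelling contributes to a rise in accumulation. To interpret that rise as biosynthesis, you would need to inhibit swelling and verify that translation stayed the same.

Your interval is late metaphase and anaphase. Accumulation nearly stops there even when swelling is inhibited with EIPA, so you need no swelling control to see it. Untreated recordings will answer your question.

Align the traces on anaphase onset from your chromosome images. Define the late metaphase and anaphase window by the same rule for every cell, keeping the earlier, faster part of mitosis outside it. Fit buoyant mass against time within that window, and fit a second line in late G2. Divide the first slope by the second for each cell, so that a value near zero indicates an almost complete stop.

Proceed with the analysis you proposed, and report the distribution of those ratios as the slowdown in mass accumulation.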